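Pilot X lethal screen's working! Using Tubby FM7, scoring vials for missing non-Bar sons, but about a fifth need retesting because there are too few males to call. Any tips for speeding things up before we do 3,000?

I'd change balancer before scaling up. FM7 males are weak anyway, but if your Tubby version is FM7-A, it is also a translocation, with its X tip carried on an unmarked chromosome 4. Bar sons that don't inherit that fourth die, costing you up to about half of the males that make a vial callable. The same fragment can rescue lethals near the tip in non-Bar sons, so you would miss those hits.

Your pilot counts offer a quick check. If vials have plenty of females but few Bar males, suspect the balancer. Confirm by crossing about 20 single heterozygous females each for Tubby FM7 and ordinary FM7c to wild-type males and comparing yields of Bar sons. FM7c should do better, and Tubby adds nothing when you score adults. Basc is another good choice, with vigorous males. If you must keep Tubby, use males from that stock as fathers, since they can also supply the missing piece. Check the yield first, as fathers with one copy may pass it mostly to daughters, and expect still to miss tip lethals.

If females are scarce too, the cultures are simply too small. Give each three- to five-day-old female two or three young males on fresh, yeasted food at 25°C, let her lay for five days, and clear the parents. Score around days 14 to 17, which catches the slower balancer males before the next generation emerges.

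For speed, look through the vial wall and discard as soon as you see two or three non-Bar males. Anaesthetise only the remainder. With no non-Bar sons, ten Bar sons is enough for a provisional lethal, since that happens by chance about once in a thousand vials at equal viability. Hold thin vials for three more days before setting up a retest. Keep vials with just one round-eyed male among many Bar brothers, as he may be an escaper or a product of nondisjunction.

Run batches of about 500, and confirm each hit using heterozygous daughters from the scored vial, which establishes the stock at the same time.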